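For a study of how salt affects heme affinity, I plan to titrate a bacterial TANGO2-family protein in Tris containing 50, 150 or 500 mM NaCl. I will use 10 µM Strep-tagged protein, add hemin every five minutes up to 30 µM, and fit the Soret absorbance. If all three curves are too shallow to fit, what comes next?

Each point assumes that the response has finished when I read it. A slow response sampled on a fast schedule merely looks small. Horse blood shows this: its chemically triggered burst of light crests far later than reported for pigs or deer, nobody knows why, and short recordings understate it.

My five-minute steps are such recordings. I would infer weak affinity at every salt concentration, and adding more hemin on that schedule would repeat the mistake.

One of these proteins can need upwards of four hours to develop its peak with ferric hemin, while DTT speeds and enlarges it, perhaps by reducing the iron. My next experiment is therefore a six-hour time course at each salt concentration, in the dark, using 10 µM hemin with and without 5 mM fresh DTT. I will subtract similarly aged hemin-only and protein-only spectra and track 412 nm. Then I can titrate in separate tubes under the better redox condition, waiting for the slowest plateau and reporting Kd as apparent.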